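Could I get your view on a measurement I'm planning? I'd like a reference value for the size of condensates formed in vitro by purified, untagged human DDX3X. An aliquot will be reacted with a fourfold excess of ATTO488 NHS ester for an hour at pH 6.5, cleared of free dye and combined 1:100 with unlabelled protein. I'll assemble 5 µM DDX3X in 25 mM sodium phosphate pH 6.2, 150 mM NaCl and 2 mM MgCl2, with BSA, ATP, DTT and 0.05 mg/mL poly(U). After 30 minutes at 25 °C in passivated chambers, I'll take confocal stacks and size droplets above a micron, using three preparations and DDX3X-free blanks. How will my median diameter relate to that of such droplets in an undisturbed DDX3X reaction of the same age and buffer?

Consider what a DDX3X molecule goes through. If it is in the labelling aliquot, it spends an hour at pH 6.5, where lysines react sluggishly and the N-terminus is relatively favoured, so it probably acquires about one dye or fewer. That alters its charge slightly and might change its partitioning. But it then finds itself among a hundred unmodified neighbours, with labelled protein at only about 50 nM. To shift the median diameter by 10%, those few molecules would have to change droplet volume by roughly 30%. That is unlikely with a small, hydrophilic dye, unless the aliquot brings in aggregates that act as seeds, which a brief spin should remove.

Over the next 30 minutes, the molecule binds RNA, turns over ATP and joins droplets that grow, fuse and settle. All of that also happens in an undisturbed reaction. Passivation limits spreading on the glass, and imaging in the same chamber involves no transfer to shear the droplets. At measurement, blur can add a little to the smallest diameters, but a micron is several times the lateral resolution of a high-aperture objective.

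Your median should therefore closely match that of droplets above a micron in an unlabelled, undisturbed reaction, probably within roughly 10%, with the dye contributing little. Assemble in the chamber, acquire promptly and measure equatorial diameters in the xy plane. Quote the size cutoff, age and liquid depth with the value, since depth determines how much material settles and fuses.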